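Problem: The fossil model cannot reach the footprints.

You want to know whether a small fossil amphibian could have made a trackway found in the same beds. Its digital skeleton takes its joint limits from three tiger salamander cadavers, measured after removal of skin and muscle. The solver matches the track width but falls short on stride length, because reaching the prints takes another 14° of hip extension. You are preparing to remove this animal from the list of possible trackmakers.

**Likely cause:** The solver treats the cadaver limits as walls, and your trackmaker decision inherits that assumption. A living salamander can extend its hip around 20° beyond such limits while simply walking, and dissected individuals can be tens of degrees apart. Your constraints might therefore stop a real salamander from following its own footprints. Anatomy, cautious loading and immobilised neighbouring bones are all possible contributors.

**Remedy:**

1. Give priority to the poses a living analogue uses. Obtain whole-stride bone kinematics, ideally from biplanar X-ray recordings, and try those poses on the fossil. The full cadaver range is a poor substitute, as it can omit real walking poses while admitting many unused ones.
2. Unpool the three specimens. Record their individual endpoints, total excursions and the other two rotations at each endpoint. Ranges of equal width need not coincide.
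3. Look for sparse points or low stopping torques near full extension. Remeasure with more torque where the joints can bear it, rejecting trials that loosen or tear them.
4. Find the gap between the required pose A and its closest measured neighbour B, using rotation matrices: angle = arccos((trace(AᵀB) − 1)/2).
5. Judge that gap against how far each cadaver overshoots the other two. A fourth animal would beat the maximum of three a quarter of the time without any bias. If all three were pushed too gently, this comparison will not show it.
6. Fit the trackway with the original limits and again with limits relaxed in line with that variation. Report both attainable stride lengths.

**Interpretation:** If the gap is of the same order as the specimen differences, keep the fossil on the list and disclose the overshoot. That does not establish that it made the tracks. Rule out the fitted gait if it drives bone through bone, pulls the joint apart or lies far outside believable variation. Evidence on the size of living overshoot is slight, so use step 1 to check it for your analogue.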